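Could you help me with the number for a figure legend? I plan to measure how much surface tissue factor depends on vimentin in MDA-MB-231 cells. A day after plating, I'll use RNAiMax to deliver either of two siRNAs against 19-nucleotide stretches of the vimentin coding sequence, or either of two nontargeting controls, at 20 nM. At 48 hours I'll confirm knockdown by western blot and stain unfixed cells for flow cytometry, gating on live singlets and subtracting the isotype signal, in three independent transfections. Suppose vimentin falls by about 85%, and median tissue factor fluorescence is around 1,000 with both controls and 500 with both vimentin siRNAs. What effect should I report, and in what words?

Over the 48 hours, a transfected cell destroys its vimentin message and gradually loses the protein through turnover and division. Control cells experience the same lipid and RNA load, and two different sequences are unlikely to halve tissue factor through the same off-target effect.

The cell might also adjust its keratins or other cytoskeletal proteins. To invalidate the result, however, those changes would have to arise independently of vimentin loss with both siRNAs. Vimentin and keratins are related, but their nucleotide sequences have diverged enough that two shared 19-nucleotide targets are unlikely. Any remodelling caused by losing vimentin is part of the dependence being measured, although it means the effect need not be direct.

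At harvest, the cell is detached, rounds up and waits alive in antibody, during which it could lose or internalise tissue factor. Losing the same fraction in every group would leave the ratio intact. A false halving would require depleted cells to lose far more, which is unlikely with brief, gentle detachment and cold staining. The live gate also excludes cells that have become permeable.

The effect to report is a reduction of about 50%. Suitable wording is: "Vimentin knockdown (approximately 85% by western blot) reduced surface tissue factor staining by approximately 50% relative to nontargeting controls at 48 hours (isotype-subtracted median fluorescence of live single MDA-MB-231 cells; two siRNAs, three independent transfections)." The number should not be scaled up to complete depletion, since the relationship need not be linear.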